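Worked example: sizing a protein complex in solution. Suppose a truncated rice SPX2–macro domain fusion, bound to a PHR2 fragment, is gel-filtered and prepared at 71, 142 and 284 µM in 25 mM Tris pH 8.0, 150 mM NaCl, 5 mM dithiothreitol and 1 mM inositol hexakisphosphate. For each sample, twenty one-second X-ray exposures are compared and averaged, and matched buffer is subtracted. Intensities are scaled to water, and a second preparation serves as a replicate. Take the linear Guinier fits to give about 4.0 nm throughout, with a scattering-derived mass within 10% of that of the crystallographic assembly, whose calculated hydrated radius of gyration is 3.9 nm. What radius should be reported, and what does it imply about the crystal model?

Your solution differs from the crystal in its packing and concentration, so I would first ask whether the complex aggregates or changes association state in the scattering cell. Aggregates would raise the apparent radius and mass and usually bend the low-angle data upwards, while a shifting equilibrium would make the radius drift with concentration. You see linear Guinier fits and the same radius over a fourfold range. Repulsion between particles could mask some association, but it would have to balance it at all three concentrations and also leave the right mass. That is unlikely, particularly with 150 mM salt screening the charges.

The buffer subtraction and water calibration also deserve a look, because their errors need not cancel. Bound inositol hexakisphosphate adds electron density that the blank lacks, but each molecule contributes only about 0.66 kDa to a far larger complex. A small mismatch in free ligand adds a nearly flat background, which matters little against the strong low-angle signal and would affect the most dilute sample most. Errors in water scaling, protein concentration or partial specific volume affect the mass, plausibly by roughly 10%, but they do not change the Guinier slope. They would have to approach twofold to disguise a halved or doubled assembly. Your calculated radius already includes hydration, so that comparison is fair too.

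I would report a radius of gyration of about 4.0 nm, with the uncertainty from your fits and two preparations, and note that it is independent of concentration from 71 to 284 µM. The 0.1 nm difference from the model is about 2.5%, well within what hydration modelling and slight flexibility can explain. Together with the mass, this supports the crystallographic assembly as the predominant solution species of this construct under these conditions. The agreement concerns overall size and stoichiometry, and does not by itself establish the detailed interfaces.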